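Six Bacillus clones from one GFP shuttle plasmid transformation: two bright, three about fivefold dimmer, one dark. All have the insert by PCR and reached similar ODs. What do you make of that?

Most likely the two bright clones carry the intended construct, and the others have damaged plasmids or are mixed populations. Shuttle plasmids often rearrange in Bacillus, and costly GFP expression favours mutants. Insert PCR misses promoter deletions and point mutations, and similar final ODs don't exclude a burden.

Restreak all six on selection and examine the colonies and some cells for fluorescence, alongside an empty host.

- Uniformly dim or dark cells suggest a promoter, GFP or copy-number mutation. Get whole-plasmid sequences from a bright, a dim and the dark clone, plus the input prep, which may itself be mixed. Recover the plasmids through E. coli if yields are poor.
- A mixture of bright and dark cells suggests a mixed colony or plasmid loss. Purify a bright colony on fresh antibiotic and see whether it stays bright.
- If the sequences are correct, retransform fresh host. Restored brightness points to the original clone's host background or copy number.

If your host is WB800 or WB800N, the dim clones may carry only an integrated copy, since shuttle vectors can recombine with pBR322-derived DNA in those strains' chromosomes. Check for free plasmid by running uncut and digested minipreps beside the input plasmid.

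Repeat the dark clone's PCR after restreaking, since DNA left on the transformation plate can give a false positive.

If you just need a working strain, freeze both bright clones now, verify their sequences and check that fluorescence survives two or three passages. Should dim colonies keep appearing, use a weaker or inducible promoter, a theta-replicating vector, or integration at amyE.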